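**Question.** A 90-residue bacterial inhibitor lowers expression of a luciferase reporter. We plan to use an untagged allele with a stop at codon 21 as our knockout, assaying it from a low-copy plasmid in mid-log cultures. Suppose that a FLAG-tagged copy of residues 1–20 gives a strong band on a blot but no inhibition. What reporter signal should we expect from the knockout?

**Model answer.** Short peptides are often degraded, but the strong band shows that the fusion's inactivity isn't a failure to accumulate.

More relevant is that a labelled molecule is being used to predict an unlabelled one. Added bulk or charge can block a contact without lowering abundance. In ubiquitylation assays, for instance, six histidines on ubiquitin can make a good substrate for ubiquitin attachment look poor, possibly through charge repulsion.

Here FLAG adds eight residues to twenty, whereas the allele makes the bare peptide. The signal therefore can't be predicted, and might be as low as with wild type. Normal growth of such a "knockout" could make a needed protein seem dispensable.

Evidence from one inhibitor indicates that a peptide this short can keep full activity yet lose it when tagged, probably through disturbed folding, binding or localization. Assay the untagged allele beside wild type, empty vector and a true null, such as a stop at codon 2 with no downstream in-frame starts. From normalized signals, calculate (null − mutant)/(null − wild type). Only a value near zero supports calling the allele a knockout.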